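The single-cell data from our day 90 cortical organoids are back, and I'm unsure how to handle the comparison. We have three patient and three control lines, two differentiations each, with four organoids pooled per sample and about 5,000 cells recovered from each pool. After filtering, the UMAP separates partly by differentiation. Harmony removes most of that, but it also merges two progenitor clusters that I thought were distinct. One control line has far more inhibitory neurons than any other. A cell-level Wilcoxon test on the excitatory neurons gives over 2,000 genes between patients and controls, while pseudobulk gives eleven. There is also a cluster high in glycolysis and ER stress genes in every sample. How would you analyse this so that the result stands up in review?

Report the pseudobulk result, because the Wilcoxon test treats cells as independent when you have three donors per group. Sum raw counts per sample and cell type, then use dream with line as a random effect, or edgeR with differentiations summed per line. Include batch if shared across lines, and add ranked gene set testing.

Use Harmony only for annotation. Keep the progenitor clusters separate if distinct markers, beyond cell cycle, divide them within individual samples.

The interneuron-rich line probably patterned ventrally, so check NKX2-1 and DLX2 in both differentiations. Retain it, show leave-one-line-out results, and compare proportions with propeller.

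The stress cluster is common in organoids. Exclude it from the main comparison, report its abundance by genotype, and validate your best hits in fresh differentiations, ideally with isogenic controls.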